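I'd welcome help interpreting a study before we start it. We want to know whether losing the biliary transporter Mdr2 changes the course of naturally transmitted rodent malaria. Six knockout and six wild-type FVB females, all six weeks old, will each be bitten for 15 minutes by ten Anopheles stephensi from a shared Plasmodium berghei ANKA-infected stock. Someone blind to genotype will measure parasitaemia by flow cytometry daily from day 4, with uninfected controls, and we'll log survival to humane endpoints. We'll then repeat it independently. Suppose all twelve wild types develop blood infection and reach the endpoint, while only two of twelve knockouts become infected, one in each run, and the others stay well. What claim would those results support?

Mosquito bites deliver an uncounted inoculum that varies widely, and some infected bites transmit nothing. For that to explain your result, though, failed exposures would have to fall almost entirely on the knockouts in both runs. Each mouse faces ten mosquitoes from the same stock, which smooths out variation between bites, and infection of all twelve wild types shows that this challenge is reliably sufficient. Chance would produce a split as extreme as 12 of 12 versus 2 of 12 less than once in ten thousand times by Fisher's exact test. A systematic dose difference would require mosquitoes to almost stop probing knockouts over a full 15 minutes, which is implausible in mice matched for background, age and sex. Variable dosing therefore does not undermine the finding.

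The results would support the claim that Mdr2-deficient female FVB mice are strongly, though incompletely, protected against developing blood infection after mosquito transmission of P. berghei ANKA. Their better survival follows from avoiding that infection, and two infected knockouts are too few to say whether established disease is milder.

The all-or-none pattern suggests a block before the blood stage, most plausibly in the liver, where Mdr2 loss alters bile composition and causes inflammation and early fibrosis by this age. Locating that block would be the follow-up, using liver parasite load at about 42 hours and a challenge with infected red cells to bypass the liver.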